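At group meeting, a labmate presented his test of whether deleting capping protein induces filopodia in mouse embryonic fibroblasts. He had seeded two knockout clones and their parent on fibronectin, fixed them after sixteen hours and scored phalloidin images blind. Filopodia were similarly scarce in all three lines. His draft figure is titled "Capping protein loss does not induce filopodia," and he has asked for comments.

That title would turn a result on one coating into a claim about the protein. Fibronectin drives these knockouts toward excess stress fibers and focal adhesions, yet they can produce many filopodia when less firmly attached.

He should repeat the experiment with all three lines seeded sparsely on bare glass, poly-L-lysine and fibronectin, at one serum concentration. Because matrix accumulates on glass, he should use a pilot to find the earliest time when every line has attached and the parent's spreading is stable. Gentle fixation in warm 4% paraformaldehyde for 20 minutes will help retain loose cells.

From unsaturated confocal projections, he can then measure filopodia number and length, subtract the parental value on each substrate, and compare the differences. Large vinculin-positive adhesions on fibronectin would support masking, while movies on the weaker surfaces would distinguish filopodia from retraction fibers. How big an increase to expect is unknown, so he must measure it. Until then, his title can say only that he saw no increase on fibronectin.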